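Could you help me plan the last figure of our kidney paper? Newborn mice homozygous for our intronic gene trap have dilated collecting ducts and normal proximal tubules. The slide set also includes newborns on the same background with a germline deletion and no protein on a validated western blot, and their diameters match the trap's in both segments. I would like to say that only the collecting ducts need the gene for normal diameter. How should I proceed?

Go ahead with that interpretation for these two segments. A spared cell type is doubtful when the only evidence comes from a trap, because splicing around the cassette can preserve some function. Your verified deletion spares proximal tubules too, at the same age and background, so leftover protein cannot explain their normal diameter.

Plot mean diameter per mouse for each segment and genotype, and give differences from wild-type littermates with confidence intervals. Show both alleles together, limit the claim to diameter at birth, and keep using the trap for this measurement.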